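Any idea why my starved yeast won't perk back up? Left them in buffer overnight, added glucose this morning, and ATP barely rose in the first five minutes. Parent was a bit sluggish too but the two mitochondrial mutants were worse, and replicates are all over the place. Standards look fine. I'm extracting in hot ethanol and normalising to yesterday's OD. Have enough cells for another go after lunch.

My bet is that overnight starvation was too harsh. Respiratory mutants tend to store less carbohydrate and can't respire their reserves, so they may be dead or too depleted to prime glycolysis. Yesterday's OD, settling cells and uneven extraction could then explain the scatter.

1. Before lunch, stain each strain with methylene blue and take a fresh OD. If many cells stain blue, start new cultures, because normalising won't rescue that comparison.
2. If most are alive, give half of them one to two hours in YPD at 30°C, wash twice and starve for just 30 minutes. Keep the rest in buffer for comparison.
3. Warm both sets, match their ODs and add 2% glucose. Sample at 0, 1, 2, 5, 10, 20 and 30 minutes, mixing each time. ATP can dip at first as glucose is phosphorylated, so five minutes may miss the recovery.
4. Pipette straight into preheated ethanol, about 75% final, and hold at 80°C for three minutes with caps secured. Dry down or dilute well, then spike one extract per strain with ATP. Clean standards won't reveal ethanol inhibiting luciferase.

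If only the refed cells respond, starvation was the problem. A late rise in both sets means you stopped too early, while poor spike recovery calls for more dilution. If nothing responds, use fresh log-phase cells tomorrow, starved for 30 to 60 minutes.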